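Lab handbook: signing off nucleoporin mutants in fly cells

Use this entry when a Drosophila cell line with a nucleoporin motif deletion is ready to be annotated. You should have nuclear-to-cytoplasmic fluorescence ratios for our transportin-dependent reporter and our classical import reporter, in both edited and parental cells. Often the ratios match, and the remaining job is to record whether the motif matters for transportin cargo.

1. Record only "no defect detected at native transportin levels", because spare carrier can conceal faulty transport.
2. Titrate transportin down by RNAi, keeping parental import normal. The approach rests on one yeast motif, so find your own dose.
3. Immunoblot both lines, because unequal depletion can mimic a defect.
4. Image again. A mutant-specific drop in transportin cargo alone shows that the motif is needed when carrier is scarce.
5. Locate transportin in undepleted cells, because it may be stuck while cargo still arrives.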